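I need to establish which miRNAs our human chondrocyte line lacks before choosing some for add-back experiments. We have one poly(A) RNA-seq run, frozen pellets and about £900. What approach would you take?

I'd spend the money on small RNA sequencing from the pellets, then confirm a shortlist by qPCR. Your poly(A) run doesn't capture mature miRNAs, and high expression of predicted targets isn't good evidence that one is missing.

- Extract three pellets, ideally from separate passages, with a method that retains small RNAs, such as miRNeasy or TRIzol. Aim for at least 500 ng each and keep some back.

- Get quotes for three libraries at about 10 million reads each, budgeting roughly £450 to £600. Ask for a protocol with reduced ligation bias, since poor capture can mimic absence. If quotes are high, two libraries will do.

- Quantify against MirGeneDB or miRBase and shortlist miRNAs below about 1 read per million in every library. Check the whole seed family, because adding back one member may achieve little when a relative is abundant.

- Compare with public small RNA data from primary human chondrocytes or cartilage. Any cell lacks most annotated miRNAs, so the interesting ones are those well expressed in primary cells but lost in yours. Look at miR-140 early, as it falls with dedifferentiation.

- Use the remainder for qPCR on your best one or two candidates, with miR-16 as an input control and a positive sample for each assay. Heavily diluted mimic works for that, but handle it well away from your RNA.

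Describe the results as below detection or very low. For add-back that is enough, since a few copies per cell won't repress much. The poly(A) data are then useful for checking that the targets you plan to read out are expressed.

If you already have just three or four candidates, skip sequencing and go straight to qPCR, ideally beside primary chondrocyte RNA. That is also the better route if the £900 has to cover mimics. Whichever you choose, use pellets grown as you'll grow the cells for add-back, because monolayer and 3D cultures have different miRNA profiles.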